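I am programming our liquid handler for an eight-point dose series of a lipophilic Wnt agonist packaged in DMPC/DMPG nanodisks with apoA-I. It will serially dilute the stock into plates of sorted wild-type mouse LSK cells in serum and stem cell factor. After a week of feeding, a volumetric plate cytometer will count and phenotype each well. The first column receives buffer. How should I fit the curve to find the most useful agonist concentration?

Change the plate map first. Your series varies the disks along with the agonist, and cargo-free disks can themselves increase total cells and absolute LSK numbers. A curve normalized to buffer would assign all of that growth to your compound.

Do not assume that HDL-like particles could only work against you. Suppression by HDL is known mainly from mutant or fat-fed animals and LDL-stimulated cells, where it may be undoing cholesterol-driven proliferation.

1. Keep the buffer column and add a full eight-point series of empty disks. This matters most, because a single carrier dose cannot control for the whole curve.
2. Match the two series at every point for DMPC/DMPG ratio, total lipid and apoA-I. Use measured amounts, since the loaded stock may include empty particles.
3. Equalize residual detergent or solvent, and feed all wells on the same schedule throughout the week.
4. Export total viable cells and calculate LSK number as viable count × LSK fraction of viable cells. Plot both, because frequency can stay flat while numbers climb.
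5. At each dose, calculate carrier effect = empty ÷ buffer and agonist effect = loaded ÷ empty. Fit the second ratio to see where the compound adds most, and use the absolute counts to judge overall yield.
6. Repeat with independent sorts, forming the ratios within each and making paired comparisons across them.
7. Assess signaling separately. Empty disks can promote growth with no detectable rise in β-catenin, so a negative pathway assay is no reason to drop their series.

Support for the carrier effect is narrow, and its mechanism is unknown. Its direction could change with dose, serum-free medium or additional cytokines, so let your own empty-disk curve establish its share. Finally, test your chosen condition by transplantation before describing the extra LSK cells as functional stem cells.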